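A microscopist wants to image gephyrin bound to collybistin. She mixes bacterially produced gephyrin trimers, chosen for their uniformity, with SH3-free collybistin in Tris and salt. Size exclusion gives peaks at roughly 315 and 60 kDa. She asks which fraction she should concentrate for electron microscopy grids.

**1. Which peak should she image?**
Neither is suitable, as they represent the free proteins. Deleting SH3 does not make collybistin stay with isolated trimers during chromatography.

**2. How should she remake the sample?**
She should collect gephyrin's higher oligomers, around 1.2 MDa, and add collybistin and detergent-solubilized brain lipids, all near 17 µM. Either higher oligomers or lipids permit assembly, but combining them yields most. After 30 minutes on ice, she should centrifuge and repeat the separation.

**3. What goes on the grids?**
She should use the void fraction, once gels confirm both proteins and single-protein runs with lipid fail to explain the peak.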